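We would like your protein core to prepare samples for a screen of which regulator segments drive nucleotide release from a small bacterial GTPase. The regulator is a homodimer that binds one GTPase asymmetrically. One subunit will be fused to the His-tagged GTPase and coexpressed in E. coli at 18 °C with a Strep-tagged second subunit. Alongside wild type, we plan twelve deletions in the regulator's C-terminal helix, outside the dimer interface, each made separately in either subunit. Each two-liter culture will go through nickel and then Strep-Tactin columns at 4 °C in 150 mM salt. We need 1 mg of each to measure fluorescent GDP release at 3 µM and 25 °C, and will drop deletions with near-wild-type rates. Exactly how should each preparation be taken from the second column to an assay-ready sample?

The usual finish would be concentration, overnight dialysis and nucleotide loading at room temperature. Whether that is safe depends on the sample remaining the dimer you selected.

The two columns isolate molecules with one fused and one Strep-tagged subunit, but nothing covalent holds that pair together. After elution, subunits could exchange and regenerate both homodimers. Deletions outside the interface should preserve dimerization, but do nothing to prevent exchange. When the deletion is in the Strep-tagged subunit, exchange would produce fusion homodimers with two intact helices and attached GTPase. In the reverse arrangement, it would produce free wild-type regulator. Either could make an important segment look dispensable, and you would drop it.

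The exchange rate is unknown, and the bound GTPase may slow it. However, a denaturing gel would look identical after scrambling, and gel filtration only resets the mixture temporarily. Eluent and free nucleotide are easily removed, so time and warmth are the main concerns.

I would therefore finish each preparation on the day it elutes, at 4 °C throughout. Elute in 50 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl₂ and 0.5 mM TCEP with 2.5 mM desthiobiotin. Pool the peak, concentrating briefly to about 30 µM if needed. Add a twentyfold excess of fluorescent GDP and 10 mM EDTA for 30 minutes, then add 20 mM MgCl₂. Desalt into the same buffer without desthiobiotin, measure protein and bound label, and immediately snap-freeze single-use aliquots for storage at −80 °C. Thaw each just before use, dilute to 3 µM, bring briefly to 25 °C and start with excess unlabeled GDP.

I expect this to preserve mostly heterodimer, with moderate confidence. As one precaution, before dropping a deletion, run an aliquot held at 3 µM and 25 °C for the assay's duration on analytical gel filtration, and confirm that homodimers have not appeared.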